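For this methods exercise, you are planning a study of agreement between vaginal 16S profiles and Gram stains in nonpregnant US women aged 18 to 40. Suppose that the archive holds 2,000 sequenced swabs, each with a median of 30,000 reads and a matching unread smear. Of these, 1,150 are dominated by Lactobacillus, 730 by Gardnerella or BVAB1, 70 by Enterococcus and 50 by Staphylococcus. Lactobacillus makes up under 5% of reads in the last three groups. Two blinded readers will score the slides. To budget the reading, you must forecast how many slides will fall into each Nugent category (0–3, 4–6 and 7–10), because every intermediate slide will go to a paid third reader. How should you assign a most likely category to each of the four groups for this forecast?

We can place the two large groups fairly easily. Plentiful Lactobacillus rods put the 1,150 mostly at 0–3, although L. iners can look small and Gram-variable. The 730 should mostly score 7–10, since scarce lactobacilli, abundant small rods and the curved rods of BVAB1 all add points.

The coccal groups tempt us to say intermediate. Cocci aren't scored, so no lactobacilli, no Gardnerella forms and no curved rods gives 4 + 0 + 0 = 4. But that sits right on the boundary, and it requires essentially no large Gram-positive rods on the slide.

Does under 5% of reads guarantee that? Reads are proportions, whereas our readers count cells per field. If a field held 200 bacteria and 2% were lactobacilli, we would see 200 × 0.02 = 4 rods, which earns only two points. Even an average below one rod per field earns three. Elongated enterococci might also be counted as rods, pushing the same way.

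Could the smears instead be nearly empty? That would give a 4, and read depth can't exclude it, because it says little about bacterial load. However, a sparse sample is also where contaminating cocci could dominate the reads while the slide shows a few ordinary lactobacilli. Residual Gardnerella, or cocci mistaken for coccobacilli, could add points back, so we should expect some intermediates, but high scores would need many such cells.

I would therefore assign 0–3 to the Lactobacillus, Enterococcus and Staphylococcus groups, totalling 1,150 + 70 + 50 = 1,270, and 7–10 to the remaining 730. I am confident about the large groups, but only somewhat better than even on the coccal ones.

These are most likely categories, so they don't imply zero third reads. If just 10% of the large groups were intermediate, we would pay for 0.10 × 1,880 = 188. We should read about 25 random slides per group first and set the budget from those rates, weighted by group size.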